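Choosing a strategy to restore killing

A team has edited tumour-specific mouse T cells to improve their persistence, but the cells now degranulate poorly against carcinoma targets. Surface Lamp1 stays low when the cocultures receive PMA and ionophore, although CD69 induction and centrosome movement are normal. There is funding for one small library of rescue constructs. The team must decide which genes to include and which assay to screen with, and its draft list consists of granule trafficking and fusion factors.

Lamp1 staining in a drug-treated coculture arises from two sources. The drugs trigger some release directly, often a modest amount, and targets elicit the remainder through integrin-dependent contact. Bypassing the TCR leaves that second requirement in place. Cells that grip poorly can thus induce CD69 and move their centrosomes while secreting little, and a library of fusion factors might contain nothing able to repair them.

Before ordering constructs, separate the two sources. Give edited and control cells no stimulus, drugs, antigen-loaded targets, or both, beginning with 10 ng/mL PMA, 1 µM A23187 and a range of antigen doses. Record Lamp1 and CD69 at 90 minutes. Subtracting drugs-only Lamp1 from the combined value gives the contribution of the targets.

Include an LFA-1-blocking antibody at 10 µg/mL and a matched isotype. Published experience is inconsistent and mostly concerns mouse cultures, so use these wells to check the dependence locally. Also stain the carcinoma for ICAM-1. Without it, blockade may do nothing even though other integrins are essential.

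Now count how many cells attach. Label T cells and targets in different colours, mix them 1:1, spin at 100 × g, incubate, and take them up in 2% paraformaldehyde. Divide two-colour events by all T cell events. In addition, test whether placing ICAM-1 on the same bead as peptide-MHC boosts release over peptide-MHC alone. If the results implicate integrins, measure ICAM-1 adhesion and use DNA tension probes to assess pulling.

These results determine the library. A selectively lost target contribution with impaired contact favours integrin regulators and linkers to actin. Intact contact favours the original list, especially if drugs-only release is reduced against a clearly responding control. Until then, adhesion, delivery and fusion all remain candidates.

Screen for restored conjugation and target-induced Lamp1. Spreading is an unreliable substitute, because the talin head alone can largely restore it in talin-deficient cells without restoring pulling, conjugation or secretion. Pulling alone is also insufficient as an endpoint, since its distinct role is less certain than the need for contact.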